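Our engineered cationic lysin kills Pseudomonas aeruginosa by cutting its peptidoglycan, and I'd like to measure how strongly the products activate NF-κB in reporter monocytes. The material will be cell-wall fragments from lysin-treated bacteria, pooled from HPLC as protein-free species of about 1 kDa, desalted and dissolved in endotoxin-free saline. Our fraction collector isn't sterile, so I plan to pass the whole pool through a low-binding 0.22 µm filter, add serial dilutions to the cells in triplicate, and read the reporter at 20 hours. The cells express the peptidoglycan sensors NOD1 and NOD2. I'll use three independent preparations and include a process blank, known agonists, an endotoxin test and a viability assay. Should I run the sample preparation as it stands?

The main question is whether filtration could remove the material being tested. That would be a serious concern for intact sacculi or large wall fragments, but this pool contains soluble species of about 1 kDa. They are a nanometre or two across, roughly a hundred times smaller than the pores, and will not be sieved out. Adsorption should also be minor for small, hydrophilic muropeptides in saline on a low-binding membrane. The cationic lysin might otherwise bind fragments into retainable complexes or affect the cells itself, but the pool is protein-free.

Contamination is the next consideration. The filter will remove bacteria picked up in the collector, preventing their growth during the 20-hour incubation, although it will pass endotoxin and other soluble microbial products. The endotoxin test addresses carryover of Pseudomonas lipopolysaccharide, while the process blank addresses stimulants introduced by the equipment and handling. Desalting deals with HPLC buffer salts, and the viability assay would reveal toxicity that depressed the signal.

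There remains the question of access, since NOD1 and NOD2 are cytosolic. Monocytes can take up small muropeptides from the medium, and 20 hours allows time for uptake, transcription and reporter accumulation. The known agonists will show whether these cells respond, and the dilution series will expose saturation. Potency may prove modest, depending on which bonds the lysin cuts and how readily the products enter, but that is part of the activity being measured. Three independent preparations will show how reproducible it is.

None of these concerns justifies an extra step. I recommend running the sample preparation as it stands.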